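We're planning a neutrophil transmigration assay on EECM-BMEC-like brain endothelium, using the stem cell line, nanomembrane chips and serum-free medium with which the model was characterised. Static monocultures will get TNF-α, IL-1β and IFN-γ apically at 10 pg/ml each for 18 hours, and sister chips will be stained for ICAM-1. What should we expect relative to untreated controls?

Whenever a long treatment is followed by a count of things crossing a boundary, I ask whether the boundary survives, since destruction can masquerade as transfer. A protein that kills a nerve pathway, for example, can appear to travel into the next neurons, possibly because degenerating endings release its vector. In your model, the equivalent would be neutrophils passing through places where endothelium has disappeared.

That needs a damaging dose. Most of these barriers are disrupted at 25 pg/ml each, and cells are noticeably lost at 50 to 100. You're at 10, with the very line, medium, platform and timing for which that dose gives activated layers that are tight or only mildly leaky.

So run it as planned and read the increase as activation. Expect ICAM-1 to rise modestly, and roughly half or more of the neutrophils to cross, against a few percent in controls.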